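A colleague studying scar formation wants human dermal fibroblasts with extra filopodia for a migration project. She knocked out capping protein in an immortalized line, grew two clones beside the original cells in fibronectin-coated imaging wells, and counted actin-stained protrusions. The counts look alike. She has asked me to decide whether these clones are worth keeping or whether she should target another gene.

The routine is to discard clones that score like controls, but one sticky coating can produce a false negative. Mouse fibroblasts lacking capping protein can accumulate stress fibers and large adhesions on fibronectin while making plentiful filopodia on less adhesive surfaces. I do not know whether human cells follow suit, so I will check before discarding anything. I will seed all three lines on plain glass, poly-L-lysine and fibronectin, calculate clone minus control counts within each, and see whether an excess emerges as adhesion weakens.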